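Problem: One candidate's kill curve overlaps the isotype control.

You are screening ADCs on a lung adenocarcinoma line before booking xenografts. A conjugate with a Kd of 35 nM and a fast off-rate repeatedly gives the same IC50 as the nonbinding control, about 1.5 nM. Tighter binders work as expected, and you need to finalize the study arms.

Action: Keep the candidate if it internalizes, passes quality checks and binds specifically when titrated well above Kd. Its occupancy at the control's IC50 is only 1.5/(1.5 + 35), roughly 4%, so background killing masks targeting. Deeper penetration and slower clearance could still make it your best ADC in vivo. This is not established for every target, so test it beside the others and isotype at equal molar doses and drug loading. Cut doses threefold until responses diverge, track circulating antibody for three weeks or more, and judge tumor control at six to seven weeks.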